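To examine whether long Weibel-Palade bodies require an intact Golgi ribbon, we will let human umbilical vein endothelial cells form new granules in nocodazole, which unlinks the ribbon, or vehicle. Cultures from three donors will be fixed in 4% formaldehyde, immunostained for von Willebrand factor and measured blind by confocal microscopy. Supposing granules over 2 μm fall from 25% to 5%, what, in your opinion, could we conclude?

I'll follow von Willebrand factor from its source. It leaves the endoplasmic reticulum, crosses the Golgi and is packed into granules at the trans-Golgi network, where their length is largely set. Nocodazole scatters the ribbon into ministacks that still transport cargo. If long granules need material gathered across connected stacks, I would expect those ministacks to make short ones.

My main question is whether losing microtubules could shorten granules by another route. Cargo delivery slows initially, but largely recovers as ministacks form beside the reticulum's exit sites. After budding, granules use microtubules to travel, while their rod shape is maintained by internal von Willebrand factor tubules in an acidic lumen. Removing the tracks should therefore mostly change their position. Selective secretion would have to remove roughly 85% of the long granules while sparing the short ones, and microtubule loss tends to hinder stimulated release. These routes could contribute, particularly reduced cargo supply, but they are less likely than unlinking to explain a fivefold fall.

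Then I ask what reaches the final count. The antibody also labels granules made before treatment, but leftover long ones would dilute the effect, and might explain some of the remaining 5%. It labels protein in scattered ministacks too, which could be mistaken for short granules. To produce the entire drop, though, those spots would have to outnumber real granules by about four to one, which should be conspicuous in the counts per cell. A 2 μm rod itself is comfortably resolved by confocal microscopy.

I would conclude that nocodazole strongly reduces the proportion of long Weibel-Palade bodies, supporting the idea that an intact ribbon is needed to make them efficiently. The ribbon's role remains an inference from one perturbation. To establish it directly, I would unlink the ribbon with microtubules intact, for example by depleting a Golgi linking protein, and would expect shortening again.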